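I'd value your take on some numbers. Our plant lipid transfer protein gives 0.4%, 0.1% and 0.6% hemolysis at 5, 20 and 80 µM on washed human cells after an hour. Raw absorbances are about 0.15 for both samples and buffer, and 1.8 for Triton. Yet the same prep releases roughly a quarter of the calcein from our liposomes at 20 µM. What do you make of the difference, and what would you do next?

So far, you can only say lysis doesn't exceed buffer. Washed cells can lyse in protein-free buffer, and your protein may suppress that background while causing some lysis itself. Your 0.15 is about 8% of Triton, so up to that much could be hidden, though the flat dose response is reassuring.

The difference may well be real. Liposomes often leak more readily because they usually offer less total lipid and, depending on your recipe, more anionic lipid and less cholesterol than the red cell surface.

1. Repeat with two more donors, melittin, a time-zero sample and BSA in the same buffer, matched to each dose by molarity and separately by mass. Use BSA as zero, and report less than 1% hemolysis if it holds. Confirm any excess with a dose response and a second inert protein, since yours may simply protect less well.
2. Test your current liposomes beside phosphatidylcholine, sphingomyelin and cholesterol ones, at equal lipid concentration in the same isotonic buffer. Losing the leakage would show lipid selectivity.
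3. If both leak, raise the lipid concentration and test the prep's ultrafiltrate for carryover. If your original buffer was low in salt, check that too, since salt weakens binding.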